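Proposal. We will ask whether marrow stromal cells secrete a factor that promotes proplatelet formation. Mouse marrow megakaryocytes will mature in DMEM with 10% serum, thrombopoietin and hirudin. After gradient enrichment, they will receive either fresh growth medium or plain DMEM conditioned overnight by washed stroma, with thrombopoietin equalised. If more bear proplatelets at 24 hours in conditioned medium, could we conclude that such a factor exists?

Review. The treatment is described as an addition, but it also takes away a growth stimulus that the control retains. When the measured behaviour belongs to one stage of the cell cycle, merely ceasing to drive cells past that stage can make it more common.

Your conditioned medium lacks serum, and proplatelet formation is nearly confined to G1. That arm could come out ahead even if the stroma secretes nothing useful, sending you off to purify a factor that doesn't exist. Its lack of hirudin is no reassurance, because starved marrow cells can respond without it, despite usually needing it in serum.

Moving serum-matured megakaryocytes into serum-free medium directly after enrichment can by itself increase proplatelet formation within 24 hours, probably through G1 arrest. Laboratories don't all find this, so measure it in your cultures. Wash the enriched cells gently without serum and divide them immediately among warm conditioned DMEM, identically incubated cell-free DMEM, and both of those supplemented with 10% serum and hirudin. The supplemented pair matters because starvation could mask a real stimulant. Use at least three independent preparations, check viability and absolute counts, and credit the stroma only with gains over the matching unconditioned medium.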